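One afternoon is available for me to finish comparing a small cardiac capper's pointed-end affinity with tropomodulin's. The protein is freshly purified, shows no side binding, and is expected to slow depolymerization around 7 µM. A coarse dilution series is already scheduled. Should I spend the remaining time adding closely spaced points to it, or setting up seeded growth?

Extra points would sharpen my view of only half of a two-way exchange. Whatever holds existing pieces poorly may still exclude new ones efficiently, and precision about the first won't reveal the second. I could end up confidently declaring this protein 60-fold weaker than tropomodulin when it is just as good on growing ends.

A few related cappers block addition at roughly a hundredth or less of the dose that slows loss. No one knows why, or whether mine will, but I can't equate 7 µM with affinity.

I'll set up seeded growth, with its own range, because doses around 7 µM might all saturate. Both proteins go from 3 nM upward onto 0.8 µM F-actin with 8 nM capping protein, followed by 2 µM monomer at 8% pyrene. I'll fit normalized initial slopes, extend until each midpoint is bracketed, and report the growth and shrinkage comparisons side by side.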